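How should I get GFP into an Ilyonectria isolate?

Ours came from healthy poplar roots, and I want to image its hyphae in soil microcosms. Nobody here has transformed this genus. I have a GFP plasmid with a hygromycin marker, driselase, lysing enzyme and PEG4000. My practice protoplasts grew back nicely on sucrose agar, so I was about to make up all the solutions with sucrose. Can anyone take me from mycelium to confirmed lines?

Put 200 g/L mannitol in both your STC buffer and your PEG solution, and use 40% PEG4000. In Ilyonectria, that choice can mean tens of times more transformants than sucrose or sorbitol, or the difference between some and none. Good regrowth on sucrose does not predict good transformation. The mechanism is unknown, and osmolarity alone cannot explain it, since sorbitol has the same molarity at that weight.

1. Make 100 mL STC from 20 g mannitol, 0.735 g CaCl₂·2H₂O, 5 mL of 1 M Tris-HCl (pH 8.0) and water. It is nearly saturated but usable, so warm it and check for crystals. Prepare the PEG in this buffer.
2. Digest 72-hour mycelium for 2–3 hours at 30 °C in 0.7 M NaCl with 20 mg/mL driselase and 10 mg/mL lysing enzyme. Expect poor release from younger cultures or without driselase.
3. Suspend protoplasts in STC at 2 × 10⁷/mL, and add 10 µg plasmid to 200 µL. Leave on ice for 30 minutes, slowly add 1 mL PEG solution, and wait another 30 minutes.
4. Recover overnight at 20 °C in TB3, which contains 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre.
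5. Embed in TB3 agar with 10 µg/mL hygromycin, then transfer colonies to 25 µg/mL.
6. After six subcultures, check PCR and fluorescence against the wild type.

This advice rests on little evidence, so check your isolate by crossing the three sugars with 20%, 40% and 60% PEG in triplicate. Fix the protoplasts, DNA and plates, and judge by transformant count. Include equimolar sucrose too, because 200 g/L is only 0.58 M against 1.10 M for the others.

Sucrose may still help in the plates. Test that separately, calculating percent regeneration as 100 × (colonies with osmoticum − colonies without) / protoplasts plated, and then see whether any advantage carries over to transformants.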